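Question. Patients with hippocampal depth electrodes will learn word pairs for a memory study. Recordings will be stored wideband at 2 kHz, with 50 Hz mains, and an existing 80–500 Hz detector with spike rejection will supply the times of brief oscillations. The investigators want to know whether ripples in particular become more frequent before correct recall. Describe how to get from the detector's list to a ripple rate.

Model answer. The list records that energy appeared within a band, whereas the hypothesis concerns oscillations centered there. These differ for any short signal, because its energy extends well to either side of its main frequency. A sufficiently strong neighbor can thus be detected too.

Here the neighbor is gamma. A 65 Hz burst can trip the detector and, being a real oscillation, survive spike rejection. Since gamma may itself vary with recall, accepting the whole list could credit ripples with a gamma effect. Measuring the filtered trace, or searching only above 80 Hz, would conceal the mistake.

Band membership must therefore be established separately from detection. Cut one second of unfiltered data around each event, apply a Stockwell transform, and take the spectrum where the filtered envelope is largest. Locate the peak between 60 and 500 Hz, and confirm that a trough divides it from slower activity. Plot each patient's peaks, lowering the floor, if line noise allows, when they accumulate there. Calculate the ripple rate from peaks at 80 to under 250 Hz, and relate the gamma events below 80 Hz and the fast ripples to recall as separate counts.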